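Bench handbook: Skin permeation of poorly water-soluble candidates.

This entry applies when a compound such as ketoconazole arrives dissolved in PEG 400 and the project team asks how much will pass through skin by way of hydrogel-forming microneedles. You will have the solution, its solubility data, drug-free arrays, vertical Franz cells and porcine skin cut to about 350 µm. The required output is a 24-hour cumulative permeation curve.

1. Attach the skin under a 0.5 mm steel spacer ring, so that the array has space to expand.
2. Back the skin with dental wax for support, and press the array home inside the ring for 30 seconds.
3. **Lay a rigid open steel grid across both, add the donor chamber and clamp everything to the receiver.** This secures the needles while exposing the backing. Do not substitute a weighted basket, which can let them slip out. Away from the skin's water, they remain unswollen and pass no drug.
4. Add about 1 mL of solution to cover the grid, then seal the donor to keep its composition steady.
5. Take a sample within 15 minutes, since lag can be negligible. Use enough receiver co-solvent for sink conditions.
6. Run cells without arrays, because liquid also touches the surrounding skin.
7. Inspect every array afterwards. Unswollen needles, an imprint and a blank receiver indicate lost retention.

These dimensions have had little testing, so try the spacer with your own backing thickness first.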